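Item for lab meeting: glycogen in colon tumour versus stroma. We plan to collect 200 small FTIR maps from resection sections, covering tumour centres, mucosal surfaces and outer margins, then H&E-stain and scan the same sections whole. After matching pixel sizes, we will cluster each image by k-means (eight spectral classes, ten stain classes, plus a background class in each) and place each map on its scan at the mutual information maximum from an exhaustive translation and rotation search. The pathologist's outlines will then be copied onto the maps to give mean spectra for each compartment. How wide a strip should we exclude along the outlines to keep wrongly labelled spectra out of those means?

An exclusion strip works when each map lies close to its true position. Imaging the same section removes differences between serial sections, and staining usually adds only modest distortion. Infrared blur near the glycogen bands is on the order of 10 µm. Together with pixel size and outline uncertainty, these effects suggest a strip of a few tens of micrometres, provided the search finds the right place.

That condition needs examining. Clustering reduces each small map to nine labels, which are compared with eleven stain labels at an enormous number of positions and angles. The joint histogram has 99 cells, and neighbouring pixels are correlated, so a small map supplies few independent observations and chance matches can score well. Repeated glands and crypts provide further plausible matches.

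Mutual information also cannot exceed the entropy of the stain labels beneath the map. A map from a uniform tumour centre may therefore score poorly at its true location and better over unrelated, varied tissue. Surface and margin maps have a different weakness. Because background counts as a class, aligning tissue with tissue and blank with blank earns a high score along many stretches of the section's edge. An exhaustive search finds the highest score, whether or not it is the correct location.

A misplaced map then inherits outlines from tissue that may be millimetres away. Its labels can be wrong throughout, so trimming their borders does not help. Averaging 200 maps does not repair this either, since mixing compartments shrinks the glycogen difference and preferential placement can bias it.

The main risk is thus gross misplacement, which no strip width controls. Each search should be confined to a small neighbourhood fixed by recorded stage coordinates and slide fiducials, and the remaining error measured on independent landmarks in maps from all three regions. The strip on each side of an outline should then equal the upper range of that error plus the infrared blur.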